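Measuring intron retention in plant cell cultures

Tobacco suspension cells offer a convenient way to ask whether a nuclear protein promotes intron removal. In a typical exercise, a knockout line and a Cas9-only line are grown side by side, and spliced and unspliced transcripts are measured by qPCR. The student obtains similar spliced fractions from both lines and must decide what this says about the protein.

Each line descends from a few cells that survived transformation and selection. A control produced this way may have enough protein to detect, and to function, yet far less than the original culture. Only highly sensitive introns might then distinguish it from the knockout. The evidence comes from one animal cell line, so test your own material. Quantify several controls on one blot against diluted parental extract, correcting for loading. Repeat the splicing assay with the parent and a control of similar abundance. Without that check, similar fractions leave the protein's normal role undecided.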